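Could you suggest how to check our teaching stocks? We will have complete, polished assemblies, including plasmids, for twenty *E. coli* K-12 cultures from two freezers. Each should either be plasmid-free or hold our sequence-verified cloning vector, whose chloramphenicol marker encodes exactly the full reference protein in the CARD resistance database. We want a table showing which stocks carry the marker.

**Reply:** Automated searches turn a similarity score into a yes or no, and can lose real genes that differ from the examples behind the threshold. CARD's Resistance Gene Identifier (RGI) can do this to floR in *Flavobacterium psychrophilum*: a full-length, 99%-identical variant scores only Loose and vanishes from default output. Calling that gene absent requires inspecting Loose hits and consulting a second tool.

That failure needs some difference from the reference, however, and your marker has none. An exact, full-length protein match is what RGI calls Perfect, and Perfect hits are reported by default.

Run `rgi main` on each assembly with its ordinary settings, keeping the plasmid sequences in the input. Mark stocks with a Perfect hit to your marker as carriers, and those without a hit as not detected. Record the software and database versions beneath the table.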